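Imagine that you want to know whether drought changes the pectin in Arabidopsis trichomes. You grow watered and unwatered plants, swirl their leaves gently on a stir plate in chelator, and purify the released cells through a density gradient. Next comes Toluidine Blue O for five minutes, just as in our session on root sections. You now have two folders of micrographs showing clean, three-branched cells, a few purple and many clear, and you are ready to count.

The detail that should catch your eye is the stir plate paired with a five-minute stain. Trichomes collected so gently need about an hour to color. Five minutes works after vortexing with glass beads, we think because battered walls let dye through, though that remains unproven. The gradient does not remove this delay. Count now, and you may report a drought effect on pectin that is really a difference in permeability.

So go back to the bench. Take 20 µL of cells washed into phosphate-buffered saline, using a cut tip, and add 20 µL of 0.02% (w/v) dye. Give them an hour or more in the dark, then record purple, faint and clear cells.

Is sixty minutes a sharp threshold? We only have qualitative evidence, so check 5, 30, 60 and 120 minutes yourselves. Use a single time at which counts have flattened for watered and droughted plants alike. Run vortexed cells to test the dye and Ruthenium Red to check for pectin. When both stains remain weak despite your patience, you may suspect depletion and test it chemically.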